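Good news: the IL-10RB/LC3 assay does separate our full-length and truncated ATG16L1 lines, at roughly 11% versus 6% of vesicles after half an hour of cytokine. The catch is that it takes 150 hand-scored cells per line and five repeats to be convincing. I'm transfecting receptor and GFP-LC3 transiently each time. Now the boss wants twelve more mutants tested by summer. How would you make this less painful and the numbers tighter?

I'd first widen the window with bafilomycin A1. IL-10RB probably meets LC3 only briefly, and slowing turnover reveals more overlap while preserving its WD40 dependence. Then tackle expression noise and scoring.

1. Try 75 to 100 nM for one to two hours before cytokine, keeping it present. Run one 15 to 60 minute time course on both controls, including drug-only and cytokine-only wells, to confirm better separation.
2. Transduce receptor and GFP-LC3 into one ATG16L1 knockout parent and sort for low, matched expression. Add the mutants as pools and check their levels by blot.
3. Image in glass-bottomed 96-well plates and score vesicles in CellProfiler, validated against your hand counts.
4. Normalise to full-length and truncated controls on every plate, treating each day as one replicate.
5. Screen all twelve three times, then confirm the interesting ones independently.

If time is tight, stabilise GFP-LC3 alone and gate on receptor intensity.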